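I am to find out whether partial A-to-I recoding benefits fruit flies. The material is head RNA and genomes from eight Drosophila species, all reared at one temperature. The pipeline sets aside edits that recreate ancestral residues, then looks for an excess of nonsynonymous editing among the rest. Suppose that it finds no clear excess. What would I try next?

Temperature affects editing, but with common rearing conditions I needn't blame the incubators. What bothers me is that we assign cases to one explanation using a trait that its rival also predicts. Whenever that happens, the rival loses evidence before the test begins.

A fly can benefit from two protein forms only if both work, and an ancestral residue is especially likely to work. Our discarded pile could thus hold the best candidates. Meanwhile, some retained sites might now be better off as G. I could end up dismissing adaptation because of my own sorting.

Recreating an old residue tells me that G was once acceptable, without showing that editing merely compensates. I'll put those sites back and ask how many should have become G if being editable were worthless.

Taking one path at a time, I'll call ancestral editing from two other species, at least one descended from that ancestor. The tested species stays out, because substitution erases its editing. I'll count recoding and synonymous sites above 10% editing, N and S, and below 5%, Nw and Sw. If weak sites prefer A, and strong unwanted editing is purged at least as well, no more than S × Nw/Sw strong sites prefer A. Those get the background nonsynonymous A-to-G rate, and the rest of N get the synonymous rate. Simulation will show whether observed substitutions fall significantly below that minimum.

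I can't assume that they will in flies, since even the cephalopod results conflict between labs, for unknown reasons. I'll rerun with different species, and then separately with a different rule for calling ancestral editing.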